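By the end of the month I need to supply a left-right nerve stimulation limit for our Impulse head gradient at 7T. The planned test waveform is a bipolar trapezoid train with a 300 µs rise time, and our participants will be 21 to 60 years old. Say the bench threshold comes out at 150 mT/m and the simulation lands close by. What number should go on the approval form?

I can't write 150. This coil's left-right threshold is much lower in the scanner, even though y and z roughly carry over, so I should expect facial sensation at around 90 mT/m.

That estimate is only for planning. I'll measure first sensation in the scanner in people aged 21 to 60, with the RF coil fully inserted and the glabella checked against isocenter on images. The form gets a limit based on those measurements. If it cramps our sequences, I'll place heads 2 cm footward to recover about 40 mT/m.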